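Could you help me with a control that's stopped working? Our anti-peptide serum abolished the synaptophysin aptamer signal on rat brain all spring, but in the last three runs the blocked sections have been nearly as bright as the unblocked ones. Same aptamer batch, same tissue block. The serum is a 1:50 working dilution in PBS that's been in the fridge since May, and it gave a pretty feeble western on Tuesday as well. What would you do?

I'd throw out the working dilution and make a fresh one from frozen stock. Dilute antibody in plain PBS can lose activity over months through microbial growth, aggregation and adsorption to the tube. Your feeble western points the same way, independently of the aptamer. Blocking needs most of the epitopes occupied, so it is particularly sensitive to a falling titre.

Thaw an undiluted aliquot, preferably from the same bleed, and spin it for five minutes at about 10,000 g. On adjacent sections, compare no serum, the old dilution, fresh serum at 1:50 and 1:20, and matching dilutions of preimmune or normal serum. Keep your spring incubation conditions and image everything at one exposure. Run western strips with the old and fresh dilutions alongside. If fresh serum restores the block and the control serum doesn't block, you're done.

If the fresh serum is weak in both assays, the stock has probably suffered too. Try another aliquot or bleed, or check its titre by dot blot against the immunising peptide. A commercial antibody can substitute, but choose one against the same region, since an antibody binding elsewhere on synaptophysin may not compete.

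If the western recovers but blocking doesn't, apply the serum overnight at 4 °C and keep the aptamer incubation short. Then check whether nonspecific aptamer binding has crept up, using a scrambled sequence, freshly cut sections and new binding buffer with the usual magnesium and competitor. If the aptamer was selected against that peptide, preincubating it with excess peptide gives you a stopgap competition control.

From now on, keep neat serum in single-use aliquots at minus 20 or minus 80 °C and dilute on the day. For a few weeks in the fridge, add 1% BSA and 0.02% sodium azide, keeping azide out of HRP steps. The staining in those three runs is probably real, but repeat any you need for a figure with a working control.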